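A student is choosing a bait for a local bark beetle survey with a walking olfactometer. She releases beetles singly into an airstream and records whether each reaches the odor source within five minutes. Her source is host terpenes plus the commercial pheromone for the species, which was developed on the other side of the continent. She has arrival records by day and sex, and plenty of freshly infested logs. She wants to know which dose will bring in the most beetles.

The recipe and the beetles come from opposite sides of a continent, and pheromones can vary geographically.

Each beetle arrives with a probability p that depends on both dose and composition. Arrivals among n independent beetles are binomial, with mean np. A dose series holds composition fixed, so it finds only the best dose of a possibly mismatched blend. It can neither supply a missing compound nor remove an unhelpful one.

Composition can matter greatly. For New Brunswick spruce beetles, expect MCOL, seudenol and spruce terpenes, which reflect local production, to trap several times to about ten times as many as the frontalin-based Atlantic lure. She should therefore settle composition first.

1. Collect volatiles from local beetles of each sex feeding in logs, and identify them by gas chromatography and mass spectrometry.
2. Build a blend matching that profile, even if the best-known component drops out. This step matters most.
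3. Prepare that blend with and without the classic component, alongside the commercial pheromone and a terpene-only control. Hold terpenes constant. Only the first pair isolates the classic component, because beating the commercial product could reflect other ingredients.
4. Run every treatment daily in random order, using fresh, identified beetles of both sexes and clean glassware.
5. Because days differ in activity, fit the binomial mixed model arrived ~ blend + sex + (1 | day). Check daily totals for overdispersion, test blend by likelihood ratio and use Tukey-adjusted contrasts.
6. Confirm the ranking outdoors, since walking does not guarantee capture in flight. Use about ten randomized complete blocks with traps at least 15 m apart, and count predators and similar species separately.
7. Divide the number of specimens required by field catch per trap, using the scarcer sex if both are needed.

The spruce beetle evidence is geographically narrow and does not establish release rates. She must measure her own gain, and can then run her dose series on the winning blend.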